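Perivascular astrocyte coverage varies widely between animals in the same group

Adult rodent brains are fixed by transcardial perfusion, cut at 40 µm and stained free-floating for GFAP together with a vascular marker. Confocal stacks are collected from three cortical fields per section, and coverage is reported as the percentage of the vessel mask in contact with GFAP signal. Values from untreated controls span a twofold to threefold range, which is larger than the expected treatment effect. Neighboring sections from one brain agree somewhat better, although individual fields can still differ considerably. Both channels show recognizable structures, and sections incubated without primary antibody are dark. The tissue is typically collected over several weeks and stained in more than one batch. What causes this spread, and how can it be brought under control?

The likeliest cause is variation in fixation and staining, amplified by thresholding. GFAP detection is sensitive to fixation, and small brightness changes move thin processes in or out of the mask. Better agreement within brains fits this, while dark controls only exclude background from the secondaries and tissue. Standardize perfusion and postfixation (for example, 24 hours at 4°C), store sections in cryoprotectant at −20°C, and stain them together or in balanced batches with a shared reference brain.

Sampling comes next, and probably explains the differences between fields. Cortical GFAP is abundant near the pia and large vessels but sparse in the middle layers. Fix the region and layers, analyze vessels under 10 µm separately, and pool 12 to 20 systematically placed fields per animal.

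Uneven antibody penetration also contributes. If GFAP fades in the middle of the stack, extend incubation to 48 to 72 hours or analyze a fixed, well-stained depth.

To separate these, plot existing values against batch, fixation time and vessel diameter, then restain the highest and lowest controls together. Convergence implicates staining or imaging, while a gap that persists in matched fields points to fixation or biology.

If the spread remains, check the vessel mask against a second label, particularly with collagen IV in rats, where heavily GFAP-wrapped segments can stain poorly and drop out. If the mask is complete, switch from GFAP to aquaporin-4, which outlines capillary endfeet far more completely, and size the groups from the remaining variance.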